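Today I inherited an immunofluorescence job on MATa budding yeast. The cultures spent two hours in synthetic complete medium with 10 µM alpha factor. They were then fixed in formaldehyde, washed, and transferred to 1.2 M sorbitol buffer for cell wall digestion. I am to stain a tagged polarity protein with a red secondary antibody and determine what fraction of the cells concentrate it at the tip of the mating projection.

Alpha factor, concentrated sorbitol and a red readout in one protocol give me a moment's pause. Living yeast exposed to pheromone and sorbitol together can die in large numbers, and the dead cells can give misleading red fluorescence. That is when I would prefer KCl and measure survival under the combined treatment.

The order of steps settles it, though. These cells were fixed before they met sorbitol, so no living cell experienced the combination. The sorbitol simply supports them while their walls are digested, and I can keep the standard buffer.

I will finish the digestion, wash gently, attach the cells to polylysine-coated slides, and permeabilize and block them. Then I will apply the primary and secondary antibodies, washing after each. An untagged strain and a sample without primary antibody will provide the usual background controls.

Using identical exposures, I will score a few hundred intact cells per culture and divide the number with tip staining by the number scored. I can interpret tip signal above those controls as localization of the protein.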